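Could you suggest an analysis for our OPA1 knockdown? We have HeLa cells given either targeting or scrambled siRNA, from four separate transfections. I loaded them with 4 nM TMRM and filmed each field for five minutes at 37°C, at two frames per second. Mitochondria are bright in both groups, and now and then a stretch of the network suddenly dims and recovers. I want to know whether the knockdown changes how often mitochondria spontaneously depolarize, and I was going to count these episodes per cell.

A hasty result could mistake OPA1-depleted cells for electrically quiet ones if it rested on flashes from a matrix pH probe. Losing OPA1 can remove the pH response while depolarizations carry on. You filmed TMRM, however, which reports membrane potential itself, so your planned count answers your question.

1. Set a detection threshold from baseline noise, applying the same rule to both groups.
2. Mark each abrupt, reversible loss of fluorescence. A stretch that dims in unison is one event.
3. Discard episodes in which the mitochondrion drifted out of focus.
4. Divide each cell's count by five to get depolarizations per minute, keeping cells that score zero.
5. Compare knockdown with scrambled, treating the four transfections as your replicates.

Report the outcome as depolarization frequency. You need no second probe or correction for missing flashes, because a drop appears in your movies whether or not pH responds. Findings on OPA1 and flashes differ between labs, so test that link with simultaneous pH imaging if you ever extend your claim to flashes.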